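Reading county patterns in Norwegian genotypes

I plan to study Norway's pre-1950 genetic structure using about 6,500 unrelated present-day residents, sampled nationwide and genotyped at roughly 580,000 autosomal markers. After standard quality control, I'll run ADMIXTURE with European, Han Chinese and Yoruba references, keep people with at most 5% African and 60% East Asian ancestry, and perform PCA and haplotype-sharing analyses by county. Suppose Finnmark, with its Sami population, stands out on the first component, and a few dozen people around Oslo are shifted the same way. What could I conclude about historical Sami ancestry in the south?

Let's ask what moves someone along this component. Sami ancestry includes a Siberian-related contribution, so the axis partly measures East Asian-like allele frequencies. Our 60% ceiling admits people with one East Asian parent or grandparent, at roughly 50% or 25%. Either could shift as far as Finnmark donors or further. We need only about 0.5% of our sample to get a few dozen, which is plausible, and they would concentrate around Oslo.

We also have residence standing in for origin. Many northerners moved south after 1950, so even true Sami ancestry in Oslo may have arrived recently. With no historical southern Sami ancestry at all, we could therefore see exactly this plot.

We can conclude nothing yet about historical Sami ancestry in the south, and recent migration is the likelier explanation. Simply tightening the cutoff could discard Sami donors too. Instead, we should add Sami, Finnish, Siberian and Southeast Asian references and inspect the shifted individuals. Long East Asian tracts with little Finnmark haplotype sharing would indicate recent Asian ancestry, while strong sharing would indicate northern roots. We would then need grandparents' birthplaces or genealogies to place those roots in the south before 1950.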